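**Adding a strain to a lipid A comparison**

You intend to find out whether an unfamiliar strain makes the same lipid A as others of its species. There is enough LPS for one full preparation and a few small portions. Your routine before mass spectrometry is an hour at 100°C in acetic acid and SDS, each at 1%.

A rushed spectrum could suggest scant lipid A when the LPS simply remains uncleaved, as happens within at least one species. Test a portion beside LPS that cleaves reliably, and silver-stain matched treated and untreated lanes. Whether core structure or aggregation is to blame, surviving bands call for the same response. Try 2% of both reagents, then 4% if needed, sampling hourly over four hours at 100°C. Verify escalated preparations by a second hydrolysis method, and check the reliable LPS for damage under those conditions. Commit your stock to the gentlest treatment that eliminates the intact bands.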